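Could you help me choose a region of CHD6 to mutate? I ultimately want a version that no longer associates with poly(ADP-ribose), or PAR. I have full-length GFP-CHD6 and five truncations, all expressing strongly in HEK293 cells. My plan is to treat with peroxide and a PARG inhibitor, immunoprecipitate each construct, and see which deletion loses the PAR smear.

Check total PAR before mapping anything. Excess CHD6 suppresses PAR production even with PARG inhibited, so your map could reflect which fragments suppress the polymer. Compare each construct with GFP alone after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide.

If induction collapses, supply the polymer yourself. Incubate extracts from untreated cells with biotin-PAR on streptavidin beads, wash, and blot for GFP. GFP-CHD4 should be captured, while GFP alone and biotin-only beads should give nothing. Choose the region whose deletion abolishes capture despite comparable input.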